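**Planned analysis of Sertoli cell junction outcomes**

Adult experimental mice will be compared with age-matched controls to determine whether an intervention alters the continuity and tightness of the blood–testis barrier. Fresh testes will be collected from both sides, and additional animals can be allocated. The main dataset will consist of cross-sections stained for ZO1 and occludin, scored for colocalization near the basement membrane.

Colocalization alone will establish neither outcome. It persists in adult claudin-11-null mice, whose barrier leaks and whose whole-mounted tubules show fragmented ZO1. Whether our model shares that mismatch is unsettled, so a few animals per group will each supply one testis for sections and one for whole mounts.

Tubules will be teased apart, briefly digested with collagenase, fixed, permeabilized, blocked and stained for ZO1. A blinded reader will classify cell outlines in confocal projections of the near wall.

- Broken outlines in controls will prompt troubleshooting before any comparison.
- Breaks confined to experimental whole mounts will disqualify cross-sections as evidence of continuity. We will then try grazing sections of undigested tubules to address handling damage.
- Abnormalities in both views will permit screening by sections.
- Normal findings in both will be reported as continuous ZO1.

Separate fresh testes will receive 15 μl of sulfo-NHS-LC-biotin between the tubules (10 μl if small), at 10 mg/ml in phosphate-buffered saline with 2 mM CaCl₂. After 30 minutes on ice, they will be fixed, sectioned and stained for biotin. We will declare a seal to this tracer only if it stops at the junctions.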